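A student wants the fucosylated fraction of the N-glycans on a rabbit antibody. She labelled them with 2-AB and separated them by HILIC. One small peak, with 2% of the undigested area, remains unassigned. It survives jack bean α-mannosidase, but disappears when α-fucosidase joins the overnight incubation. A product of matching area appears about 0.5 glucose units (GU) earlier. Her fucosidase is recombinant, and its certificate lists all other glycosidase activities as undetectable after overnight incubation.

Most people would first count the peak as fucosylated, and working through how peaks disappear shows that this is right here.

A glycan moves when it loses a sugar. Mannosidase alone did nothing, so the loss depends on something in the fucosidase vial:

Area lost = area moved by fucosidase + area moved only through side activities.

The second term can matter with bovine kidney fucosidase, which may contain up to about 0.2% β-N-acetylglucosaminidase. Overnight, that appears sufficient to uncap minor GlcNAc-terminated glycans, which mannosidase then trims even though they never held fucose. Separating the terms would require a glucosaminidase digest and a mass measurement.

Her enzyme, however, is recombinant and has no detectable side activity over this incubation time. The second term drops out, leaving fucose removal. The product agrees, because losing core fucose subtracts about 0.5 GU while capped arms remain resistant to mannosidase.

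She can therefore calculate as usual from the undigested profile:

Fucosylated percentage = 100 × summed fucosylated peak areas ÷ total glycan area.

This peak contributes two percentage points.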